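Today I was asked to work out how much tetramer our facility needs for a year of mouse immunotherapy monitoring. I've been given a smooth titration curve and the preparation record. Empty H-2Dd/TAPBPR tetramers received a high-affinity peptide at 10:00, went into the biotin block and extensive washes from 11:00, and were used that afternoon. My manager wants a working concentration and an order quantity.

The single hour allotted to loading catches my eye. H-2Dd accepts peptide slowly while TAPBPR is widening its groove, however good the peptide is. Those washes don't reassure me, because chaperone that is still attached stays above the filter with the tetramer. This curve could have its midpoint about 2.5 times too high, and I would carry that error into the whole year's order.

I can't simply divide by 2.5, since that number comes from one peptide and ours may behave differently. I'll make a fresh batch with ten peptide equivalents per MHC monomer and hold it at 4 °C until morning. I won't assume that heating it or adding extra would do the same job.

After blocking and washing, I'll run it on SDS-PAGE alongside the old batch and a no-peptide sample. I need the TAPBPR band near 45–50 kDa to be missing from the new lane. If it isn't, I'll keep loading and check that our peptide really binds. Only then will I repeat the titration and calculate the order.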